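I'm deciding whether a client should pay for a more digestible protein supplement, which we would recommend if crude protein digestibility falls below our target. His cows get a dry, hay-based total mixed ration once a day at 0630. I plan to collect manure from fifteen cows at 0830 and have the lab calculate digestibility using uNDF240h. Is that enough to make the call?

Your plan could sell him a supplement he does not need. Marker levels in manure can swing daily, and collecting within four hours of feeding can make protein digestibility look lower than its daily average, however many cows you include.

A single visit around 1430, eight hours after feeding, is a provisional fallback, but it cannot settle a shortfall of a few points. Arrange collections every 2 hours over 72 hours, pooled daily for each cow, and recommend the supplement only if those pools put the herd clearly below target.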